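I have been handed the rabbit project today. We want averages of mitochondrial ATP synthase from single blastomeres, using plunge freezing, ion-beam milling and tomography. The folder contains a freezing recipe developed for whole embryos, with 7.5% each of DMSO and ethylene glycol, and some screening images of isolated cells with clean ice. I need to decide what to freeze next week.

Those images tell me the dose is sufficient, but an excessive dose would pass the same inspection. A lone cell cools faster than an embryo. Any cryoprotectant it does not need narrows the contrast between protein and solvent and makes my particles harder to align.

My reference point is the 35 µm mouse blastomere, which vitrifies reliably in 2.33% of each agent and incompletely in 1.75%. I cannot assume rabbit cells match, especially if they are larger, so I will measure them and prepare grids at 1.75%, 2.33%, 3.5% and 5% each, plus the inherited dose.

I will add the agents stepwise, keep blotting constant and aim to plunge within ten minutes of starting dissociation. The cells need to be well spaced, since clusters vitrify worst. After milling several cells per condition, I will look for crystalline ice and adopt the lowest dose that consistently shows none.

How much resolution this alone buys is unknown. I can check the benefit by comparing contrast at matched thickness and defocus, then resolution at equal particle counts.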